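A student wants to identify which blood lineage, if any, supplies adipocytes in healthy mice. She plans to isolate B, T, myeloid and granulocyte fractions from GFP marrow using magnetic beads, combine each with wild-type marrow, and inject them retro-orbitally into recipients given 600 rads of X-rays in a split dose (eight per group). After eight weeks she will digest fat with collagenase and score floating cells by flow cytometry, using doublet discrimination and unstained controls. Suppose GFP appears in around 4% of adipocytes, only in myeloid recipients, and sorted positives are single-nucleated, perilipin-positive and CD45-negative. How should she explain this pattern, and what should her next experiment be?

An injected myeloid cell passes from bead selection into the circulation of a recently irradiated host, where it meets vacant marrow niches and injury signals. Those signals could conceivably induce a fate it would never normally adopt. However, 600 rads in a split dose is generally sublethal, and acute inflammation subsides early in the eight weeks. The other fractions meet the same conditions without yielding adipocytes. This does not exclude a myeloid-specific injury response, but altered recruitment and frequency are more likely than an entirely new differentiation pathway.

Once in fat, the cell might instead engulf lipid, cling to an adipocyte through digestion, or fuse with one. A lipid-filled macrophage should retain CD45, while attachment or recent fusion should give two nuclei. Single-nucleated, perilipin-positive, CD45-negative cells make these unlikely explanations for most of the 4%.

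The best explanation is that cells in the myeloid fraction, possibly progenitors, enter fat, lose their blood markers and become a minority of adipocytes. Because her question concerns healthy mice, the next experiment should be genetic fate mapping without irradiation or transplantation, for example LysM-Cre with a permanent Rosa26 reporter. She should use the same adipocyte checks, Cre-negative littermates and imaging of intact fat, and check that adipocytes do not themselves express the driver. Labelled adipocytes are the likely outcome and would support a normal myeloid contribution, although their frequency need not be 4%.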